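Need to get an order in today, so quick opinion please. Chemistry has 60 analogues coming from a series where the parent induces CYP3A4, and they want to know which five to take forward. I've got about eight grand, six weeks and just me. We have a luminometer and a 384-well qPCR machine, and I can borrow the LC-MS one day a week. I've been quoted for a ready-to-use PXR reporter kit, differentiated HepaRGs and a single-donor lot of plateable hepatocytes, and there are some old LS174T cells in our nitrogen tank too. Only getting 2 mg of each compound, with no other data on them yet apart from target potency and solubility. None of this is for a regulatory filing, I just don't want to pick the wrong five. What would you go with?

Order the differentiated HepaRGs with their media, and screen all 60 by CYP3A4 qPCR. They capture both PXR and CAR induction, metabolise compounds and are reproducible enough for ranking.

1. Spend the first two weeks establishing the assay in 96-well plates with the parent and 10 µM rifampicin. Make 10 mM DMSO stocks, for which 2 mg is ample.
2. Screen at 1, 3 and 10 µM in duplicate for 48 hours, solubility permitting, with vehicle, parent and rifampicin on every plate. That's about five or six plates. Include a viability readout, because toxic compounds can look clean, and use direct lysis to save labour.
3. Run full curves on the best ten, choosing on the margin between induction and target potency. Confirm those in the hepatocytes if money allows, using your LC-MS day to check compound loss, since unstable analogues can also look clean.

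Before ordering, check that cells and qPCR reagents leave about a quarter of the budget for confirmation. If they don't, drop the middle concentration and any analogues too weak or insoluble to progress.

If that's still too expensive, use the PXR kit for triage and hepatocytes for the finalists, accepting that the first pass misses CAR. Leave the LS174Ts frozen, as validating them would eat into your six weeks.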